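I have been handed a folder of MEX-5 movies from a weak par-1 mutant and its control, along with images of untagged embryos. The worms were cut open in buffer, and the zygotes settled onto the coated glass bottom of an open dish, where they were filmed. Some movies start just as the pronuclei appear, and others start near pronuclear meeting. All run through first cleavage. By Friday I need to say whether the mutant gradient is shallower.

My first thought is about those early starts. A weakly polarizing mutant can give variable results if it is pressed between a pad and a coverslip while establishing polarity. With that kind of mount, I would keep only zygotes that had reached pronuclear migration before the pressure began.

These embryos, though, lay in an open dish with only buffer above them. Nothing pressed on them at any stage, so the first frame merely tells me when someone started the camera. Dropping the early movies would cost me good embryos. I will analyze the whole folder in the ordinary way.

1. I will code the file names to hide genotype, and exclude only embryos that are damaged or out of focus.
2. I will confirm that both strains and the untagged embryos were imaged with the same settings.
3. In each movie I will take the midplane frame at nuclear envelope breakdown. Where pronuclear meeting was captured, I will measure it as a separate set, because a weak gradient can fade during mitosis.
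4. I will average intensity across a wide stripe along the long axis and rescale position from zero at the anterior pole to one at the posterior pole.
5. Using the same two windows throughout, I will find the anterior mean A and the posterior mean P. The untagged embryos give the background B, and each zygote gets the ratio (A − B)/(P − B).
6. I will decode the names, plot one point per embryo, and report the difference between genotypes with a confidence interval.

A ratio of one means no gradient. If the mutants sit convincingly closer to one than the controls do, Friday's answer is that their gradient is shallower. The early movies will also let me watch it form.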